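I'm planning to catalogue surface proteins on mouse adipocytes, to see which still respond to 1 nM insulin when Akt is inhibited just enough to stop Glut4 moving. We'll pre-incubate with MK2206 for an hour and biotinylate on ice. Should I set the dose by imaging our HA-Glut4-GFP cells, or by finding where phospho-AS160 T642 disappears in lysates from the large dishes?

Your phrase "just enough" concerns the end of a pathway, whereas one of your readouts sits in the middle. Signs of that kind often survive the thing they are supposed to report. In ageing mutant flies, for instance, nerve branches can stain at full length while their synapses deteriorate.

A lingering AS160 band could similarly persuade you that Glut4 was still moving. You would raise the dose, and might suppress the very proteins that you hope to discover.

So use imaging. MK2206 can block Glut4 translocation completely while T642 phosphorylation is only partly reduced. The explanation is unknown and experience differs between labs, so establish the curve in your own cells. Test half-log steps from 0.01 to 10 µM, with and without 30 minutes of insulin, and measure surface HA/GFP. Take the lowest dose within 5–10% of a complete block, likely around 1 µM. Before committing the large dishes, verify that near-endogenous levels of MK2206-resistant Akt2-W80A bring translocation back at that concentration.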